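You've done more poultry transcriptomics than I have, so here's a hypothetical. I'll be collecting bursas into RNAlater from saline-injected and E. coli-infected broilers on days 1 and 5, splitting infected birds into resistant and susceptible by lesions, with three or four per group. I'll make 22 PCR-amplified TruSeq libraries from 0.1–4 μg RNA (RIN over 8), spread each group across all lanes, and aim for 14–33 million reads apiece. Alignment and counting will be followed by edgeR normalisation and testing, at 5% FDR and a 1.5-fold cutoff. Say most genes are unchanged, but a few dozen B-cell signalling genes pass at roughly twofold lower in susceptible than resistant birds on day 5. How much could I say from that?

Your RNA quality and depth are ample, groups are spread across lanes, and with most genes unchanged, edgeR's normalisation is on firm ground. Three or four birds per group will miss subtler changes, but the genes that pass have been tested against bird-to-bird variation, and a few false positives wouldn't explain dozens in one pathway.

What I'd wonder about is whether sick birds simply have fewer B cells, since the bursa shrinks under stress. But it is mostly B cells to start with. To halve these transcripts by cell loss alone, the B-cell share of RNA would have to fall from, say, 80% to 40%. That would roughly triple epithelial and stromal transcripts and pull down B-cell genes across the board. A few dozen signalling genes falling against a steady background doesn't look like that.

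So you could say that susceptible birds have about twofold lower bursal expression of these B-cell signalling genes than resistant birds on day 5. That is a sound association with lesion severity, whether cause or consequence, and your saline birds will help show which group moved from baseline.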